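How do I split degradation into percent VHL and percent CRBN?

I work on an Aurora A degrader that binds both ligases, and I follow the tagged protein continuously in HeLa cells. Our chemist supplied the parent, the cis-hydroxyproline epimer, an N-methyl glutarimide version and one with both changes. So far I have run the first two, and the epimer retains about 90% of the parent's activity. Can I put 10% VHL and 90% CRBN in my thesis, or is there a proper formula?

Run the parent itself in wild-type HeLa and matched VHL knockouts, with CRBN knockouts alongside. That matters more than any formula. Your subtraction assumes that both compounds reach the same concentration inside the cell, yet an epimer can enter or accumulate more readily. Its surviving CRBN arm then makes up lost ground, and a major VHL contribution can look like 10%. For now, you don't know the split.

If you can't get knockouts, block each ligase beforehand with free ligand, using 20 µM VH298 or pomalidomide. Show that the block stops a degrader that uses only that ligase.

Next, put the epimer on the VHL knockouts too. Both molecules are limited to CRBN there, so their curves ought to coincide. If the epimer wins, that same advantage contaminates your 90%.

To see whether exposure explains it, do CRBN tracer displacement in live and lysed cells and work out R = IC50(live)/IC50(lysed). The same lysed IC50 but a lower R suggests that more epimer is available inside. Read on either side of your degradation time point, as an early reading can miss a widening gap. This effect has been inferred from just one compound pair, so yours could behave differently.

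For the percentages, fit each parent trace to F(t) = 1 − Dmax × (1 − exp(−λt)), with F the fraction left and Dmax the maximal loss. Graph the rate λ against dose, drop any hook-effect doses, and find the plateau, λmax. Provided the knockout plateaus add up to the wild-type one, VHL's share is roughly λmax(CRBN knockout)/λmax(wild type). Otherwise, don't force percentages. If deleting VHL alters neither speed nor potency, it offers no detectable benefit in your cells.

Finally, you should see no degradation from the epimer without CRBN, from the N-methyl version without VHL, or from the double control anywhere. Try several clones, because their quirks can inflate shifts. Stick to protein readouts, since simply inhibiting Aurora A also slows growth.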